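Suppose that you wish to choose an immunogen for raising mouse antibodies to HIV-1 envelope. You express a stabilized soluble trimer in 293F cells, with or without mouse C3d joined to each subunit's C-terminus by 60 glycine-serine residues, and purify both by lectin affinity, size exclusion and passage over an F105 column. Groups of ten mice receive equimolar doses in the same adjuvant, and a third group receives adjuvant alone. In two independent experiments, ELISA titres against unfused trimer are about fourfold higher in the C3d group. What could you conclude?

My first question is whether the two immunogens differ in anything besides C3d. A fused domain could loosen the trimer, exposing immunodominant surfaces such as V3 and raising titres without any help from complement receptors. To explain a fourfold rise, though, I would expect to need a substantial share of opened protein. The trimer is stabilized, and 60 flexible residues should transmit very little strain. Size exclusion removes aggregates and dissociated subunits, while F105 captures open or misfolded envelope, so both preparations have been selected for the same closed state. Some opening after injection remains possible, but I see no reason for it to affect the fusion much more.

Next I wonder whether the extra signal could be antibody against the linker or fusion junction. The ELISA uses unfused trimer, which lacks both, and mouse C3d is a self protein, so that explanation fails. Equimolar dosing also gives both groups the same amount of envelope, and the adjuvant-only sera establish the background.

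I would conclude that fusing C3d makes this trimer more immunogenic in mice, reproducibly raising envelope-binding titres about fourfold with this adjuvant, and I would choose the fusion for raising antibodies. Engagement of complement receptor 2 on B cells and follicular dendritic cells is the likeliest explanation, although the experiment does not test that mechanism. The titres measure binding, so any claim about neutralization would need its own assay.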